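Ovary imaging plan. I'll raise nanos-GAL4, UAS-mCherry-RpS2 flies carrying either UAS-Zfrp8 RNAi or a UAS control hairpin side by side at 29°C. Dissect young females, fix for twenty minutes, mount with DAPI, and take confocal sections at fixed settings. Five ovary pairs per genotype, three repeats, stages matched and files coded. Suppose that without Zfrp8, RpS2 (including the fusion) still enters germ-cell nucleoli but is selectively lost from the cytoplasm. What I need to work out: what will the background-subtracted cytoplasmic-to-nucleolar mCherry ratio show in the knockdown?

I picture a newly made mCherry-RpS2 molecule entering the nucleus, joining an assembling small subunit in the nucleolus, and leaving for a long life in the cytoplasm. Without Zfrp8, on your supposition, it still reaches the nucleolus but fails to build up outside. Prompt dissection and twenty minutes of fixation should preserve that distribution, since ribosome pools turn over far more slowly.

What if the knockdown also weakens GAL4-driven expression generally? Fewer tagged molecules would feed both compartments, and that common dimming would cancel in a ratio taken within each cell. It would mislead mainly if the signals approached background, and nothing here suggests suppression that severe. Both genotypes also carry two UAS constructs, so competition for GAL4 is matched, and stage matching keeps me from comparing arrested germ cells with more mature controls.

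I expect the background-subtracted cytoplasmic-to-nucleolar ratio to be lower in the knockdown, with nucleoli still visible against dimmer cytoplasm. The size depends on the loss: halving cytoplasmic signal with unchanged nucleoli would halve the ratio. That would show selective cytoplasmic depletion, though it would not distinguish impaired export from faster cytoplasmic degradation.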